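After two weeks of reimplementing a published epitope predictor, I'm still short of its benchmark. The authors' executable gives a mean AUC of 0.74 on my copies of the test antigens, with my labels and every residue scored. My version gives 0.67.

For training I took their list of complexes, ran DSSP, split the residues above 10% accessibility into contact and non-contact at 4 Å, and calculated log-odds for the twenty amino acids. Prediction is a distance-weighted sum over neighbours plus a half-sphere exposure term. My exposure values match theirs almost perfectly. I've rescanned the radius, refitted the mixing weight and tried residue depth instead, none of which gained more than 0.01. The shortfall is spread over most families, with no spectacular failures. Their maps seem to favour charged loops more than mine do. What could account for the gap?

My best bet is the 10% accessibility filter in your training. You compare contacts with other surface residues, whereas the authors may have compared them with all non-contact residues, including the core. Their table would then reward charged and polar residues and penalise hydrophobics, which pays off when every residue is scored. That fits the charged loops and the broad shortfall. This surface-versus-core composition gives the neighbour sum much of its power, and a separate exposure term doesn't fully replace it, which would explain why refitting the weight and trying depth gained so little.

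Rebuild the table without the filter, refit the radius and mixing weight, and rerun. As a quick check, evaluate both existing predictors on exposed residues only, where the gap should shrink. Also look for their twenty values in the paper or the executable's data files. If their table brings your code to 0.74, you've isolated the problem to training. Failing that, you can estimate it by regressing their scores on your distance-weighted counts of each amino acid plus exposure.

If the tables still differ, check their sequence weighting and pseudocounts. Wherever you still filter by accessibility, make sure your DSSP run excluded the antibody. Otherwise, the filter discards the very residues that binding buries.

If the tables agree but the scores don't, look at the neighbour sum, particularly whether they smooth along the sequence first, include the central residue or normalise by neighbour count. Comparing the propensity term residue by residue on one small antigen should expose that. I'd leave the exposure calculation alone.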